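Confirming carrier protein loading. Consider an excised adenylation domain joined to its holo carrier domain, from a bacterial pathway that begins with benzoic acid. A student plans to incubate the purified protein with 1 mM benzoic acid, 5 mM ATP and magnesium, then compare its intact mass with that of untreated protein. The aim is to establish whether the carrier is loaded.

Excess substrate complicates this measurement when a module joins several residues together, as a fungal glycine-activating module does, and so hides the single-residue shift. Such chain growth requires the loaded residue to offer a group, such as an amine, to which another can be joined. Benzoic acid has only its carboxyl group, which is used up in the thioester, so no chain can form. The expected shift is the acid's mass minus water, or 122 − 18 = 104 Da. The student should run the single reaction as planned and accept a gain of 104 Da as loading.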